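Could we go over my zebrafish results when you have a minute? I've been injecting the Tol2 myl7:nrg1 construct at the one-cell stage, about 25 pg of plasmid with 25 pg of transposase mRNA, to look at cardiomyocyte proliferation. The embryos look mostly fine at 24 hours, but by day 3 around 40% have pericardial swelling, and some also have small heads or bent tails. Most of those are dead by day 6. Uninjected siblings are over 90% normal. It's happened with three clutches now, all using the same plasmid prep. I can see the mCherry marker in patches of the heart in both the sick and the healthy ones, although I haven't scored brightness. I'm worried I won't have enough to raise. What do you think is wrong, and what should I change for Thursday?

I suspect the plasmid prep, since small heads and bent tails suggest general toxicity. In order of likelihood:

1. The prep is contaminated. Make an endotoxin-free one, or phenol-chloroform extract and precipitate it.
2. The dose is too high. Recalibrate your drop and try 10 to 15 pg, keeping the mRNA unchanged.
3. Nrg1 is harming the heart. If so, swelling should track mCherry brightness and coverage, so score any remaining larvae now.

On Thursday, split one clutch between old prep at 25 pg, clean prep at 25 and 12.5 pg, and a marker-only construct at 25 pg. Inject extra at the low dose and raise 50 to 60 healthy positives, including dim ones. If clean nrg1 still causes swelling and the control doesn't, switch to a Cre-inducible version.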